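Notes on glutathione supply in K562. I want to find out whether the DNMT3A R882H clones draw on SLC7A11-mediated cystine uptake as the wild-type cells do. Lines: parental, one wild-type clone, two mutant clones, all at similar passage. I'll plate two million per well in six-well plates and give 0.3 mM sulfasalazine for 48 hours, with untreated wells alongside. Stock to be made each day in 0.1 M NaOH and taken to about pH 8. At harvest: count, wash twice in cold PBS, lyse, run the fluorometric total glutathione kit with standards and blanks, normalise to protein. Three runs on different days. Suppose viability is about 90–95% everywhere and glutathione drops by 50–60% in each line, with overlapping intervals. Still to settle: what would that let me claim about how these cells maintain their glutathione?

Sulfasalazine blocks cystine entry through SLC7A11, and cysteine usually limits glutathione synthesis, so a fall over 48 hours is what I'd expect from cells using that route. With viability at 90–95% and values normalised to protein, cell loss can't explain a halving.

Could the drug be fooling the assay? It is strongly coloured and could absorb excitation light or inhibit a kit enzyme. But two washes should dilute the medium roughly a thousandfold or more, and whatever stays in the cells is diluted again at lysis and in the assay. Losing half the signal that way seems unlikely, and spiking a standard into treated lysate would check it easily. The pH-adjusted stock adds too little salt or alkali to matter in buffered medium.

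I also wonder about crowding, since two million K562 cells in a few millilitres will be dense by harvest. That could shift baseline glutathione and the exact size of the drop. Still, the untreated wells start equally dense and should use up at least as much medium, so depletion is a poor explanation for lower glutathione in the treated ones.

Then there is specificity, because sulfasalazine also affects NF-κB and other targets. Those would have to account for most of the fall to change my reading, whereas 0.3 mM is an ordinary concentration for inhibiting this transporter and the outcome is its expected consequence. Rescue with 2-mercaptoethanol, which bypasses the transporter, or SLC7A11 knockdown would firm up the attribution.

I could therefore claim that parental, wild-type and both R882H lines rely substantially on sulfasalazine-sensitive cystine uptake, most likely through SLC7A11, to maintain glutathione, with no evident genotype difference at this dose and time. Overlapping intervals wouldn't establish identical dependence, and I haven't measured uptake rates. I also couldn't assign the remaining 40–50% to another pathway, since partial inhibition could leave that much.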